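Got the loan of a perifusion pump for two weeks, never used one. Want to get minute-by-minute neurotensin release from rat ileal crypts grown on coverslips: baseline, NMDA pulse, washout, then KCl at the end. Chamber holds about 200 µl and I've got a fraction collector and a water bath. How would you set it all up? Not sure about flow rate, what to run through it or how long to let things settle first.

I'd start at 200 µl/min with one-minute fractions. That exchanges the chamber about once a minute, so responses will smear over two or three fractions. Go to 400 µl/min for sharper timing only if your assay can tolerate the dilution.

Use saline containing, in mM, 138 NaCl, 4.5 KCl, 4.2 NaHCO3, 1.2 NaH2PO4, 2.6 CaCl2, 1.2 MgCl2, 10 HEPES and 5 glucose, at pH 7.4, with 0.1% BSA and 10 µM glycine as the NMDA co-agonist. Magnesium blocks NMDA receptors, but crypts can detach quickly without it, so keep it in by default. No safe minimum is established, so try 0.6, 0.3 and 0.1 mM under flow on spare coverslips. Use the lowest that preserves attachment and normal secretion, for just two minutes before and during the pulse, and run that switch without NMDA on a control coverslip.

Prewarm the reservoirs to release dissolved gas, put the selector valve and a small bubble trap close to the chamber, and confirm 37°C in the chamber itself. Keep the outlet tubing short. Before using cells, run dye through to measure the delay to the collector, and weigh a few fractions to check the flow.

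Let the crypts settle under flow for 30 minutes. Then collect 10 minutes of baseline, 5 minutes of 100 µM NMDA, 15 minutes of washout, 5 minutes of 50 mM KCl (replacing equimolar NaCl) and 10 minutes of recovery. Collect into chilled low-binding tubes containing protease inhibitors compatible with your assay, then spin and freeze. Photograph the coverslip before and after, because shed cells can mimic secretion, and lyse it at the end to express release as a percentage of content.

Detection is the likeliest obstacle, so assay a baseline and KCl pilot in the first couple of days. If the signal is too low, use denser coverslips, halve the flow, or pool fractions and concentrate them on C18. Static 10-minute incubations are the fallback. If KCl works but NMDA doesn't, residual magnesium block may be hiding a response. Try NMDA with modestly raised KCl against the same KCl alone, or a brief magnesium-free pulse only if a spare coverslip tolerates it. Confirm any response with 50 µM D-AP5.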